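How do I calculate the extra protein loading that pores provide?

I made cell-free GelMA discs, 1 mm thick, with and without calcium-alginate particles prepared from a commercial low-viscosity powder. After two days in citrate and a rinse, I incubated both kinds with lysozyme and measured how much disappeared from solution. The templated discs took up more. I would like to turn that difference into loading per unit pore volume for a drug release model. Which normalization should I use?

Best answer: Before normalizing, rule out leftover alginate, which can bind lysozyme. Citrate removes calcium, but long chains can remain inside GelMA, and low-viscosity powder may still be 170 kDa. Remake the particles from alginate shortened to about 16 kDa: stir a 20 mg/mL solution, covered, at 80 °C for three days, dialyze at 3.5 kDa and freeze-dry. Leach the new discs for 48 hours. Success differs between labs, so image their centers using fluorescein-labeled alginate, with an unheated control. Once the signal clears, repeat your uptake measurement.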